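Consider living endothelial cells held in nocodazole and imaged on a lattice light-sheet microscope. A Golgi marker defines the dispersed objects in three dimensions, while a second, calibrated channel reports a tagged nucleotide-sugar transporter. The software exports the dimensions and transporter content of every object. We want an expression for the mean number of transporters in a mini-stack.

These data arise when the Golgi ribbon disperses into single stacks and pairs that remain together. Optical blur merges each pair, so the software writes one row for two stacks.

Suppose there are N objects, a fraction f are pairs, and every stack holds m molecules. The number of stacks is N(1 − f) + 2Nf = N(1 + f). Total content is mN(1 + f), so averaging over rows returns m(1 + f). With f near one half, as it may be in endothelial cells, that is 1.5m.

Recovering m therefore requires counting stacks. A single has length l, roughly 0.6 μm, and a pair spans about 2l. For an object of deconvolved length L, it follows that n = max(1, round(L/l)). Summing over the same objects within each cell gives

m = Σ molecules / Σ n.

Report the measured f too. The derivation assumes equal content per stack, so verify that pairs are doubly bright. Short, doubly bright objects may be pairs seen end-on. Because reports of pairing are inconsistent, confirm both pairing and l by electron microscopy in your preparation.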